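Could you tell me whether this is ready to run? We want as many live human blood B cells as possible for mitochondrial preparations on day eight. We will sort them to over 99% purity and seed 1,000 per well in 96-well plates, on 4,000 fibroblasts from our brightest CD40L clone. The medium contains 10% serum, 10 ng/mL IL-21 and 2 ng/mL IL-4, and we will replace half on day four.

Overgrowth by stray T cells is the usual fear, but your sort makes that unlikely. I would look instead at the way the recipe stacks several stimuli, each with a good reputation of its own. Cells receive such signals together, and one can change the response to another, so the best choices taken singly may make a poor mixture. If every well gets that mixture, nothing reveals the loss.

Your pair is IL-4 and strong CD40 stimulation, which happen to work against each other in this culture. One untested explanation is that CD40 urges division while switching to IgE creates DNA breaks that require a pause. You would probably harvest fewer cells, with more dead ones among them, and might blame the poor mitochondria on your isolation method.

With CD40L feeders and IL-21, even 1 ng/mL IL-4 can reduce viability and yield, and high CD40L expression makes it worse. Since you only need cells, leave IL-4 out and keep IL-21 at 10 ng/mL. Your bright clone can then stay, and good cultures may expand about a hundredfold in eight days. Only if you later need IL-4 for IgE should you move to plentiful low-expressing feeders, which should give better first-week survival and growth. Feeder clones differ, so before fixing the number of plates, run replicate wells with and without IL-4 from several donors, and count the live B cells on day eight.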